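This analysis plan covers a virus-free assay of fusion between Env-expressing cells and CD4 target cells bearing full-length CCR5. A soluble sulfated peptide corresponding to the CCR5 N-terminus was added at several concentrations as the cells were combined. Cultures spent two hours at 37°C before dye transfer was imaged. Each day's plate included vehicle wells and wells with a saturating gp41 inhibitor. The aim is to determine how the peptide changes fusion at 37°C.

Dye-transfer counts arise when Env engages CD4 and coreceptor and merges two cells before losing activity. Such counts can understate a peptide's capacity to restore fusion when CCR5 lacks its N-terminus, because engagement then appears to be slow and dependent on bound peptide. That situation calls for peptide throughout a two-hour arrested hold near 27°C before warming.

These targets carry full-length CCR5, which supplies its own N-terminus. There is no peptide-dependent assembly to wait for, so the direct cocultures will be analyzed as collected.

1. A scorer blinded to treatment will calculate F for each well as fused cells divided by the sum of fused cells and unfused targets touching an effector.
2. Inhibitor wells will be checked for negligible dye mixing.
3. Each dose will be expressed as 100 × F(peptide) / F(vehicle), using the same day's vehicle wells.
4. Replicate wells will be averaged within days, and uncertainty will be estimated across days.

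We will plot relative fusion against concentration. Any decline will be reported as inhibition under these conditions, with a half-maximal concentration fitted only if the doses bracket it.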